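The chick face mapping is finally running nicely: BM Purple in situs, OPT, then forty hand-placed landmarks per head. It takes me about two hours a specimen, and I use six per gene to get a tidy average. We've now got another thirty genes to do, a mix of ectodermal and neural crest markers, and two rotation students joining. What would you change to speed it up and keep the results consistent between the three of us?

I would replace most of the landmarking with automatic registration. Place six to eight points for initial alignment, then batch affine and gentle nonlinear fitting in elastix or ANTs, using autofluorescence with heavily stained regions masked. Validate on ten heads you have already landmarked.

Try subsampling your existing sets to see whether three or four specimens give the same boundaries. Broad crest domains may well allow it, but keep six for thin ectodermal stripes, and check that they stay on the surface. Dark stain hides ectodermal landmarks, so signal can map inward and falsely overlap crest, even after averaging. Develop strong ectodermal probes lightly or use fluorescent tyramide, and confirm overlaps between layers on sections either way.

For consistency, write an illustrated landmark guide, fix the staging and thresholding rules, and have all three of you map the same five heads until you agree about as closely as your own repeats. Split each gene between people, so operator differences cannot masquerade as biology.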